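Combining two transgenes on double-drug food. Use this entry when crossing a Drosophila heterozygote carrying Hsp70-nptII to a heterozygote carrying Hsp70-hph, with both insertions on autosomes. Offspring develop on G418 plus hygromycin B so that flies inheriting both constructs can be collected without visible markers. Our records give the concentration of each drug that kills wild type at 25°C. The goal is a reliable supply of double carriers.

1. Plan heat induction for hph. Sharing a promoter does not make the markers equally protective. Basal expression may handle G418 while double carriers die from hygromycin, and reducing that drug risks escapers.
2. Titrate each drug separately against carriers and non-carriers, with vehicle controls and four vials per condition. Include heated and unheated sets, because insertion site also affects the need for induction and the hygromycin evidence covers only one cassette at one site.
3. Give the heated set 30 minutes in a 37°C bath on days 1, 3, 5 and 7 after setup, otherwise keeping it at 25°C. Immerse vials three-quarters deep to help the parents survive, and remove the parents after the last shock.
4. Count through day 21 and divide by vehicle yields under the same heat treatment, so heat losses are not blamed on drug.
5. Combine the lowest doses that eliminate non-carriers while sparing carriers, then check the mixture before scaling up. Expect about 25% relative survival, with both inserts confirmed by PCR. Much less suggests inadequate induction or excess drug.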